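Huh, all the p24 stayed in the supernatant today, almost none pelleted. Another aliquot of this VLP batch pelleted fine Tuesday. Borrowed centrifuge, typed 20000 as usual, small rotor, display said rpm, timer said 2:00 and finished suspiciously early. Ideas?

My best bet is that it spun for two minutes instead of two hours. The timer probably read 2:00 as minutes and seconds, which explains both the early finish and the p24 left in the supernatant.

The rpm setting needs correcting if you normally use 20,000 × g, but it is unlikely to be the cause. Even at a 5 cm radius, 20,000 rpm gives about 22,000 × g. Force would only be low if the rotor is tiny or the machine capped the speed. Check the run log, or start a balanced run with water and watch the countdown and actual speed.

If you kept the supernatant cold, the VLPs should be fine. Recombine it with any pellet and spin at 20,000 × g for a full two hours at 4 °C, over a fresh cushion if you use one. Select rcf mode, confirm the rotor and tube ratings, and mark the outer side of the tube, since the pellet may be invisible.

Save the supernatant until you have assayed both fractions. If the p24 still won't pellet, try your usual centrifuge with a fresh aliquot alongside. If only the fresh one pellets, today's was probably disrupted, for example by detergent carryover.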